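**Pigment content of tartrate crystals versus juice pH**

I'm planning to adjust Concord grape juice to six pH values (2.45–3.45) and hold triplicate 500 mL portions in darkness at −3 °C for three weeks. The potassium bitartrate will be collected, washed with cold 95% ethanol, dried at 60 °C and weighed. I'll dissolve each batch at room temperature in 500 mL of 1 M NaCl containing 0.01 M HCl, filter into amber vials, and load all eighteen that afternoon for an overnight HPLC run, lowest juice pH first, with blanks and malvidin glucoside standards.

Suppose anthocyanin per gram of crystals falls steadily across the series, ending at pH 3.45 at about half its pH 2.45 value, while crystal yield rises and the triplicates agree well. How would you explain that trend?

Let's start with what the measurement relies on. Quantifying against malvidin glucoside suits vinifera wine, whose main pigments are relatively robust malvidin derivatives. Concord is rich in delphinidin and cyanidin glycosides, including acylated forms, and these oxidise more readily. Since our highest-pH samples run last, decay in the vials could mimic a pH effect while leaving the triplicates in agreement.

How fast would that decay have to be? We would need to lose half the pigment in roughly 12 to 18 hours. The dissolved bitartrate will buffer our HCl, perhaps to around pH 2.5 to 3, but that is still a protective medium, with light excluded and most juice constituents left behind. The acid is also too mild to hydrolyse much glycoside or coumarate ester overnight. A rough expectation is a loss of a few percent, far short of a halving. Reinjecting the first vial at the end would show its size.

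We might also wonder whether the extra crystal mass simply dilutes a fixed amount of pigment. That could contribute if uptake is limited by pigment supply or available surface. However, the juice should retain most of its anthocyanin, so new crystal faces keep meeting pigment as they grow. Multiplying content by yield will tell us whether total capture also falls.

So we would read the trend as real, most likely reflecting the form the anthocyanin takes in the juice. Across pH 2.45 to 3.45, much of the flat, positively charged flavylium ion converts to the neutral, nonplanar hemiketal. Flavylium should associate better with bitartrate crystal surfaces and become trapped during growth, and its abundance can readily fall twofold or more over this range. Meanwhile, more tartaric acid becomes bitartrate, whose share peaks near pH 3.6, so yield rises. We get more crystals, each gram carrying less pigment.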